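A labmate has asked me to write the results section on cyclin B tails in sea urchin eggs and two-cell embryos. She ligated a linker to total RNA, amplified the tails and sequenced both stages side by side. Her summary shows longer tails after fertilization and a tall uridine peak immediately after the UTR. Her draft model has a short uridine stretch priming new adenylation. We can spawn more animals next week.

The whole model hangs on one peak from one kind of library. Ligation-PCR can make uridine look about as common as adenosine at that spot when another preparation shows hardly any. Short-tail recovery, homopolymer errors and untrimmed UTR are possible reasons, though none is established. Rerunning her files can't clear the preparation, so next week's spawning is my priority.

I'll collect eggs and two-cell embryos and make ribodepleted RNA-seq libraries, with no linker-anchored cyclin PCR. Reads running from the cyclin B UTR into the tail will test the peak. A few dozen per stage should tell me whether it is nearer one in two or a few in a hundred.

Would cloning her products be quicker? Yes, but Sanger reads would carry the same ligation and PCR biases. Direct RNA sequencing would be a useful unamplified addition, provided I remember that isolated uridines may be miscalls.

While waiting, I'll ask about her RT primer. Several terminal thymidines would select for tails ending in A, ruling out fair counts of terminal uridylation or pure U tails. I'll also extract the sequence between UTR and linker from her merged reads, verify the junction in the genome, and compute U at position i divided by tails at least i bases long.

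With both datasets, I'll tabulate raw counts and judge existence, abundance and placement of non-A bases one at a time. Finding some mixed tails twice would not confirm a peak at the junction.

If the peak reappears, I'll check that individual molecules carry U and then A before discussing her model. It could be real, and the grounds for doubt come from few transcripts. If it stays unconfirmed, I'll write that it was seen in amplicons and may be technical, and I'll drop the model.

The lengthening may survive either way. I'll look for a gel shift between stages and treat the sequenced lengths as probable underestimates.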